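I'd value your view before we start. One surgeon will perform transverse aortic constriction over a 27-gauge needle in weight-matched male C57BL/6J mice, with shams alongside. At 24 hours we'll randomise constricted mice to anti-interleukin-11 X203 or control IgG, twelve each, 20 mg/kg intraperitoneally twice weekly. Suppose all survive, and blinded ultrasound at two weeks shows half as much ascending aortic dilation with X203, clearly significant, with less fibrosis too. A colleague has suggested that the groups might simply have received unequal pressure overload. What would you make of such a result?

If this result proved wrong, where would I look? Shams and control IgG cannot reveal how tight each band was, and a fixed needle still leaves variation in knot tension. So I can imagine the X203 mice having looser bands, and therefore less dilation and fibrosis.

But how would those mice end up together? The bands are tied before randomisation, so the surgeon cannot favour a group. Everyone survives, so selective loss cannot sort them either. That leaves chance, which the significance test already accounts for. Halving dilation would probably require a substantial difference in average load, and that is unlikely with twelve weight-matched mice per arm and one surgeon. The reduced fibrosis fits a drug effect, although it cannot settle this point because it also follows load.

Could X203 itself lower the pressure afterwards? Possibly, but that would be a route by which treatment works, and would leave the comparison valid.

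I would conclude that X203 reduces ascending aortic dilation and fibrosis over two weeks in this model, supporting a role for interleukin-11. Recording Doppler velocity across the band before randomisation would answer your colleague directly, and I would expect the groups to be comparable.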